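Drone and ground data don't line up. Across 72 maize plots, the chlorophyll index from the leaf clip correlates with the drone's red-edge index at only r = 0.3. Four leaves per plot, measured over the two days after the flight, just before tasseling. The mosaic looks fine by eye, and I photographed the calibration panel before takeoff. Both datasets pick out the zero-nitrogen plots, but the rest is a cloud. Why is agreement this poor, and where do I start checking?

Most likely your fertilised plots differ too little in chlorophyll to show through the sampling noise. Leaf chlorophyll plateaus once nitrogen is adequate, and four leaves give a rough plot mean. The drone also responds to leaf area and cover, so the two can disagree while both work properly. Finding the zero-nitrogen plots in both argues against a gross failure, and a two-day lag rarely matters much.

Start with the clip data. Leave out the zero-nitrogen plots and correlate the mean of two leaves per plot against the mean of the other two. If the clip barely agrees with itself, it can't agree with the drone. Then compare treatment means, where agreement should improve considerably if noise is the trouble. Also check for an offset between days or operators, especially if people chose different leaves.

Next, check the extraction. Overlay the plot boundaries on the mosaic and confirm the IDs, since a one-row shift is easy to miss. Trim about half a metre from each edge, drop the border rows, mask soil and deep shadow, and take the median. Use NDRE or the red-edge chlorophyll index, calculated from reflectance bands.

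Then map the residuals across the field. Stripes along flight lines or patches matching cloud suggest changing light, which one panel photo can't correct and a good-looking mosaic can hide. Check that the panel wasn't saturated and was actually applied, then reprocess with the light sensor data if you have it. Residuals that follow stand density or height point to canopy structure instead.

Next time, measure 15 to 20 plants per plot from the centre rows, at mid-blade on the uppermost collared leaf, avoiding the midrib. Fly near noon in steady light, with panel shots before and after. Measure leaf area index in about 20 contrasting plots too, because that multiplied by leaf chlorophyll is the fairer comparison. If you resample now, fly again as well, since tassels will change the signal.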